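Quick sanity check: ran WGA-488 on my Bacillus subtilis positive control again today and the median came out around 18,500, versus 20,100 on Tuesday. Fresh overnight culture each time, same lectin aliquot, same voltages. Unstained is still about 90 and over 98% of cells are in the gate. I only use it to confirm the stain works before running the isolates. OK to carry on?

Yes, carry on. A drop of about 8% is ordinary variation between fresh overnight cultures, and your control is still roughly 200 times brighter than unstained, with over 98% of cells in the gate. The stain is clearly working, so note today's median and run the isolates at the same settings.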